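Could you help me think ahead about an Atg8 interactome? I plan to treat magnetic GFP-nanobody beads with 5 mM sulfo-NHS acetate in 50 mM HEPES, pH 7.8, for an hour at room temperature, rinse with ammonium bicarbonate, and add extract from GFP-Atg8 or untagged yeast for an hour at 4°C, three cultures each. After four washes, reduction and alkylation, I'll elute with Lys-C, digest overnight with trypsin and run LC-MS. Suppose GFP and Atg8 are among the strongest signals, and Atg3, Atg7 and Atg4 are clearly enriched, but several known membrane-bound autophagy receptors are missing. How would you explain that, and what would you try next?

Your recovered proteins tell you which steps worked. Acetylating lysines could weaken the nanobody, but capture would have to fall severely to lose a whole class of partners. Strong GFP and Atg8 signals with enriched Atg3, Atg7 and Atg4 argue against that, so I would keep the bead treatment.

The more relevant limitation is that this kind of pull-down was developed for soluble complexes that survive washing. Those three enzymes are soluble, whereas receptors such as Atg32, Atg39 and Atg40 sit in membranes. Without suitable detergent, they can pellet during clarification along with lipidated Atg8. Once solubilised, they lose the clustering that strengthens their weak Atg8-binding motifs, so four washes can remove them. Either loss could be nearly complete while free GFP-Atg8 remains plentiful.

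They may also be scarce to begin with. Atg39 and Atg40 are induced by starvation or rapamycin, and Atg32 by respiratory growth, so uninduced cultures may contain too little to detect.

My leading explanation is poor extraction or retention of low-abundance membrane proteins, and their absence would not argue against binding in cells. Tag one receptor, induce its pathway, ideally in a pep4Δ strain, and blot total lysate, pellet, cleared extract, flow-through and beads. If it pellets, try roughly 1% digitonin or dodecyl maltoside. If it is soluble but not retained, shorten the washes or crosslink before lysis. If it reaches the beads, try direct trypsin digestion or SDS elution, followed by targeted MS.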